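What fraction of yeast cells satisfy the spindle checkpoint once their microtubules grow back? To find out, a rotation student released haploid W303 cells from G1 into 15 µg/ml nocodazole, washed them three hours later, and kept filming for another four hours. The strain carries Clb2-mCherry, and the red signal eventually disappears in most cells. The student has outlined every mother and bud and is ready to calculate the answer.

Start from what produces the signal. Clb2 falls when APC/C becomes active, either after checkpoint satisfaction or by slippage past a checkpoint that is still on. If s is the slipping share of fully degrading cells,

N(satisfied) = (1 − s) × N(fully degraded).

Counting every disappearance as recovery assumes s = 0. After a long arrest and washout, s can exceed one half, making that count more than twofold too high. Reattachment takes up to an hour, and modelling suggests that the arrest weakens as kinetochores attach, so washout may itself promote slippage.

Neither exit time nor completed division reveals s. It must come from each cell's checkpoint state when degradation begins.

1. Repeat the movie from G1 with Mad2-GFP added, taking about eleven planes 0.3 µm apart.
2. Subtract background from Clb2, average across mother and bud, smooth, and mark where the sustained decline starts.
3. Tally arrested cells separately, along with partial degraders that lose under half their signal within 90 minutes.
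4. Deconvolve and maximum-project Mad2, then apply a Laplacian-of-Gaussian filter to emphasize spots. Call each cell's maximum L.
5. Since G1 provides the baseline, set the threshold H = 1.1 × the highest G1 value of L.
6. Score L above H at onset as slippage, and L below H as satisfaction. Then s = slipping cells / fully degrading cells. Confirm that nearby thresholds give the same conclusion.

To measure how much Mad2 remains, sum a 5×5 pixel box around the focus in average projections without deconvolution. Earlier slippers should retain more.

Because Mad2 is a proxy for attachment, also measure the missegregation frequency p of a marked chromosome. If all 16 behave alike and independently, all segregate correctly with probability (1 − p)^16, so the fraction of cells with any error is 1 − (1 − p)^16. A value near s supports the scoring without proving that every slipper missegregates. Your estimate belongs to this protocol and does not describe unperturbed mitosis.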